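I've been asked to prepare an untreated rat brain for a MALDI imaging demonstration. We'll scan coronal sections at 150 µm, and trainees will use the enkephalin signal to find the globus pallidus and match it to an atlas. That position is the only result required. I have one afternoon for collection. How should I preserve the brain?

The molecules I want will sit in reactive surroundings before measurement, so some may become something else. Chemists meet this when a trifluoromethyl compound, left for weeks to crystallise in wet solvent, emerges as a carboxylic acid.

Here it takes only surviving peptidases, and a snap-frozen brain will have them. Even with freezing at one minute, nociceptin goes undetected and enkephalins nearly disappear from the caudate-putamen. A faithful distribution map would call for stabilizing the fresh brain at 95 °C.

But could those losses change our answer? Pallidal enkephalins are abundant and remain visible after snap-freezing. Dimming that landmark doesn't move it, and nobody will interpret amounts or blank regions. I'll dissect promptly, snap-freeze in isopentane and store at −80 °C as usual.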